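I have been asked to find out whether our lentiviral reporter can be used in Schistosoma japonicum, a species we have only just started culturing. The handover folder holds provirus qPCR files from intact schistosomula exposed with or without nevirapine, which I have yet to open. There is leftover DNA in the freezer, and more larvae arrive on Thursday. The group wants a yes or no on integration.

I cannot let nevirapine decide this. In intact S. mansoni larvae, antiretrovirals can leave the provirus signal undiminished despite integration, even drugs needing no activation. That evidence is thin and may not carry across species, so I will test sensitivity here without reading equal signals as failure. I will compare active, DNase-treated vector with an equal dose held at 65°C for two hours, and sequence vector–genome junctions. My answer is yes if heating removes the signal and I find the long terminal repeat's final CA joined directly to worm DNA.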